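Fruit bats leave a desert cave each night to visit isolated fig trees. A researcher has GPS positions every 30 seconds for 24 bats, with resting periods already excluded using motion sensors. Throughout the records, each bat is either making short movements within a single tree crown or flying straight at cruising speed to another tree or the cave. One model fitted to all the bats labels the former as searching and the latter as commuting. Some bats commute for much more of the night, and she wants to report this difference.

**1. Which feature of these tracks matters most when choosing the number of states?**

All movement outside a tree crown is fast and straight. The bats therefore show just one scale of search, the crown itself, and a pooled hidden Markov model with two movement states suits them.

**2. When would such a model give misleading budgets, and does that apply here?**

It can mislead when animals also search along slow, winding paths around their patches. Part of that time gets counted as transit, so individuals that search widely seem to commute more. One would then compare it with a pooled model separating focused search, broad search and transit. These bats have no such paths, so a broad-search state would have nothing to recover.

**3. What should she report?**

She should keep her model and, for each bat, divide the intervals in each state by its total active intervals. The differences can be read as real differences in commuting time. Activity in the crowns should be called putative foraging unless feeding is confirmed.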